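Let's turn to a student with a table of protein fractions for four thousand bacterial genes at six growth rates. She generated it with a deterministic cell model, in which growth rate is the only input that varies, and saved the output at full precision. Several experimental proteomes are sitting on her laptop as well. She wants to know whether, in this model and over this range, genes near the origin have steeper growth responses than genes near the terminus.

Does she need those other proteomes? With measured cultures, one study's errors and media can flip slopes and obscure a trend, which is why we would combine slopes across studies. But look at where her numbers came from. They contain no measurement noise, and the model itself is the subject of her question. Experimental slopes would only blur its behavior. She should simply regress each gene's log fraction on growth rate, plot the slopes against distance from the origin, and report that pattern as the model's prediction.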